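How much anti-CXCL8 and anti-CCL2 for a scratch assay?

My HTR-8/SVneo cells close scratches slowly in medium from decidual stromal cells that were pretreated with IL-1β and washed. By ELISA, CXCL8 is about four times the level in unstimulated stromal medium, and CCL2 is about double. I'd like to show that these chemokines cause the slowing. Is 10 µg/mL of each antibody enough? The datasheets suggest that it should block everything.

Titrate the antibodies in the scratch assay itself, singly and together, in both stimulated and control medium, aiming to remove only the excess. Trophoblasts appear to need some CXCL8 and CCL2, so blocking everything could keep them slow even if your hypothesis is right. A datasheet cannot tell you the rescuing dose.

Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for potency and chemokine load. Don't space doses more widely, since one doubling can overshoot, and the pair may need less of each. Include a serum positive control and isotype matched for total IgG in both media.

From percentage closure, calculate rescue as (stimulated with antibody − stimulated with isotype)/(control with isotype − stimulated with isotype). Take the lowest dose that approaches 1 without slowing the control, then confirm it and its neighbors on fresh batches.

The evidence for this bell-shaped response is thin, so check it by adding graded recombinant chemokines to control medium. Closure should slow as they reach your stimulated levels.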